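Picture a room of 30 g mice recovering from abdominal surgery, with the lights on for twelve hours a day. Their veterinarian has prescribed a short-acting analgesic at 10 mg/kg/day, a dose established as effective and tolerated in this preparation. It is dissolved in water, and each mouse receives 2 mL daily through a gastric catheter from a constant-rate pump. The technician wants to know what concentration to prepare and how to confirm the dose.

We usually multiply dose by weight and divide by daily volume, which has the flaw of fixing only the daily total. That matters when mice dose themselves from a bottle, because they drink mainly at night, and a drug like meloxicam, with its 2.3-hour half-life, largely disappears during the day.

Here, however, a pump delivers the water, so noon gets as much drug as midnight. Go ahead with the ordinary calculation: 10 × 0.030 ÷ 2 gives 0.15 mg/mL. Confirm the volume delivered each day, and continue routine pain monitoring.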